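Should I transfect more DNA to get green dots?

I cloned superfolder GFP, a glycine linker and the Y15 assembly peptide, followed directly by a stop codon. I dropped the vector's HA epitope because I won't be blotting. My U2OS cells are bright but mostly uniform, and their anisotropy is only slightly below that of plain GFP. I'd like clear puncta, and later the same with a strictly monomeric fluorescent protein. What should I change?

Anisotropy falls when neighboring fluorophores exchange energy, so your small drop suggests weak assembly. Expect a working superfolder GFP fusion to roughly halve it. Before adding DNA, restore HA after Y15 or move Y15 to the N-terminus, because the peptide can assemble poorly when it ends the chain. Support for this is limited, so test both against your current plasmid at matched expression. Judge your later monomeric fusion by anisotropy too. Dots seem to need a cargo that oligomerizes, as superfolder GFP weakly does, so a monomer may cluster while looking uniform.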